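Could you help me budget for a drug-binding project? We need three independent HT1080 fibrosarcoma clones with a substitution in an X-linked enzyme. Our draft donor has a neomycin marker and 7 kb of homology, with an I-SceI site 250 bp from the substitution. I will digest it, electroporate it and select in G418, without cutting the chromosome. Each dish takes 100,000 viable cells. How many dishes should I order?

Colony yield depends on the form in which the donor enters these cells. Pre-cut DNA gives roughly a third as many colonies as circles cleaved inside the cell, and it may give no targeted clones. Change the design before you budget.

First, skip the digest. Electroporate 10 micrograms of circular donor with about 13 micrograms of plasmid expressing nuclear-localized I-SceI in 0.8 mL. Second, move the site about 1 to 1.2 kb from the substitution, keeping homology on both sides. At your present spacing, most targeted clones would probably lose the edit.

Then calculate dishes = desired clones / (viable cells per dish × integration frequency × targeted fraction × retention fraction). Provisionally assume 0.001 for both integration and targeting, and two-thirds for retention. Three clones then require about 45 dishes and screening of about 4,500 colonies.

These values rest on thin evidence, and targeting could differ severalfold either way. Before ordering everything, measure integration in a pilot as colonies / (cells plated × plating efficiency). Budget also for PCR across both junctions, sequencing, and counterselection to resolve the duplication that targeting creates.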